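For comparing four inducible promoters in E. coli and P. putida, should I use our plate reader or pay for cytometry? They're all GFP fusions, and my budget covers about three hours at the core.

Use the plate reader for the main comparison, then spend your three hours on selected samples. The reader gives you dose responses, kinetics and growth costs cheaply, while cytometry shows whether a middling signal means all cells are partly on or only some are fully on.

1. Run each promoter with no inducer and about seven concentrations, using three independent colonies on separate days. Include medium blanks, an empty vector and ideally a constitutive GFP reference for each host. If one promoter is Tet-controlled, check it against empty vector with zero and full inducer before titrating, since some E. coli Tet cassettes can be almost fully on uninduced in putida, though this varies between constructs and labs.
2. Use a defined medium, since LB fluoresces, and avoid glucose if it represses any of your promoters. Supply enough iron to suppress putida's fluorescent pyoverdine.
3. Grow 150 to 200 µL per well in black, clear-bottomed plates with shaking. Using 30 °C for both hosts keeps GFP maturation comparable. Induce at an OD600 of about 0.1 to 0.2.
4. Read OD600 and GFP (about 485 nm excitation and 520 nm emission) every 10 to 15 minutes overnight. Fix the gain beforehand using your brightest sample, and fill the outer wells with water to limit evaporation.
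5. Subtract blanks, divide fluorescence by OD and subtract the empty vector value at a matched growth phase. Report basal and maximal expression alongside fold induction, which becomes unreliable when the basal signal approaches background.
6. Take uninduced, half-maximal and fully induced samples to the core. Four promoters in two hosts in triplicate makes 72 samples plus controls, which should fit if they have a plate loader. With tubes, use duplicates. Arrive with cells diluted in filtered PBS, collect about 20,000 events each, and allow 30 minutes for setup.

Compare rankings within each host, because plasmid copy number and cells per OD unit differ between species. If you only need the strongest promoter, you can skip cytometry altogether. If tightness matters most and the uninduced wells look like empty vector, give those samples priority at the core, where you can also spot rare bright cells.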